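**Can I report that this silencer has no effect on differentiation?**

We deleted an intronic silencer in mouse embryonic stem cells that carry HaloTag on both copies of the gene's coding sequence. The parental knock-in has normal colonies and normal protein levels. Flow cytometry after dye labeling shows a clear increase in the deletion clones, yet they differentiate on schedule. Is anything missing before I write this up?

**Best answer:** You need the identical deletion in untagged cells. HaloTag could weaken the protein enough that the extra amount never disrupts differentiation, while colonies and blots still look normal. Use the tagged clones to measure expression and the untagged clones to judge differentiation, running each beside its own parent. Check by RT-qPCR that mRNA rises similarly in both. If it does, stronger defects without the tag point to interference. Nobody knows how common this is, but your current clones cannot exclude it.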